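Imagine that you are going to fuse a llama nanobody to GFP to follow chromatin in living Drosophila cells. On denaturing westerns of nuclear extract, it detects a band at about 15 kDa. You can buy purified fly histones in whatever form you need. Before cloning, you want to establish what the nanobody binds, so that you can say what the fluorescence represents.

**1. Most people would first blot one histone per lane. What could that miss?**

It could miss a target made of two histones. Chromatibody gives a band of this size, yet ELISA reproducibly shows it binding H2A–H2B dimers and nucleosomes, and no single core histone. Its blots show the same preference for the dimer, although they are unquantified and don't tell us how other nanobodies behave.

**2. What is a better layout?**

Run H2A–H2B and H3–H4 alongside the four single histones, keeping each histone's amount constant. Include the nuclear extract. A reactive single histone needs no partner. If all purified samples are negative, test native binding before turning to variants or modifications.

**3. Suppose only H2A–H2B reacts. What comes before cloning?**

Perform an overlay: incubate blotted H2A with soluble H2B, and the reverse, then probe, using buffer-only incubations as controls. Coat ELISA wells at 10 µg/ml with single histones, dimer and mononucleosomes. If both assays need the pair and nucleosomes bind, make the fusion and describe it as an H2A–H2B probe.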